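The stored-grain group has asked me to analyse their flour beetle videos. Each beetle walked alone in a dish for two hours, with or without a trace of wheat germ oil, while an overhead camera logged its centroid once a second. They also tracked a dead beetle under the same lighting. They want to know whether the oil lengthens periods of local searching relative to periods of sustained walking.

Beetles stumble and centroids jump. If I give a hidden Markov model Gaussian emissions, those isolated frames can force transitions despite a log-like transform, and I will end up timing the gaps between stumbles.

So I want heavy tails, a common covariance C and a fixed cost for switching. For two features x and state mean μ, the Student's t weight is |S|^(−1/2)[1+(x−μ)ᵀS⁻¹(x−μ)/5]^(−3.5), with S = 3C/5. I will set the switch probability to Δt/τ, comparing τ = 300 s with 86,400 s. Forward-backward and posterior-weighted moments run to convergence, and only then do I free covariances and transitions for a single pass.

For x, I will take asinh of speed and acceleration, each divided by its dead-beetle noise. A nearly stationary beetle has no trustworthy turning angle, so each state gets a reversal probability instead, counting v₁·v₂ < 0 as a reversal. On those frames acceleration uses the velocity sum rather than the difference.

Support for this comes from nematodes, so I will check labels against video and confirm that shuffled frames refit to essentially one state. Events lasting a frame or two will be missed.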